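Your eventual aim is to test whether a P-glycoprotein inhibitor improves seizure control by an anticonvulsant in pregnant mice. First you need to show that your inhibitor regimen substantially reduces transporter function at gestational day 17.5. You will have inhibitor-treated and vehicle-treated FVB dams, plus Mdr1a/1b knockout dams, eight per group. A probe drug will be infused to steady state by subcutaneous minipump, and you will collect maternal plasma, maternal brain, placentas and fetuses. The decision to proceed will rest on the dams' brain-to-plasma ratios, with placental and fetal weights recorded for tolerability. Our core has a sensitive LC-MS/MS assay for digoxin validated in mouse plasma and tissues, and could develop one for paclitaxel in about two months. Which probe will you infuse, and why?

The decision rests on maternal brain-to-plasma ratios, so the probe needs to be strongly excluded from brain by P-glycoprotein and measurable at the low concentrations expected in vehicle-treated dams. Digoxin and paclitaxel are both good substrates, but digoxin already has a sensitive tissue assay. Waiting two months would require a real defect in digoxin for this setting.

Pregnancy can raise endogenous digoxin-like substances, but these interfere with immunoassays, and LC-MS/MS should distinguish them from the drug. Pregnancy and the inhibitor may also change digoxin clearance. At steady state, dividing by plasma concentration largely removes that effect.

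Toxicity deserves thought because the knockouts will accumulate digoxin in brain, where sensitive sodium pump isoforms are present. However, the assay should permit a low infusion rate, and mice are relatively resistant to the cardiac effects. Placental and fetal weights serve only as tolerability measures, so the complications of placental transport do not undermine the deciding endpoint.

Other transporters can handle digoxin, and an inhibitor might affect them too. Even so, P-glycoprotein dominates its exclusion from mouse brain, and the knockouts show what complete loss of function looks like at the same gestational age. I expect a wide enough separation for eight dams per group to reveal substantial inhibition.

Paclitaxel would bring problems of its own. It is poorly soluble for minipump delivery, some of its usual solubilisers can alter transporter function and drug distribution, and its cytotoxicity could reduce the very weights being used to judge tolerability.

I will infuse low-dose digoxin and judge the inhibitor by how far it moves the brain-to-plasma ratio from the vehicle value towards the knockout value. My one precaution is to start the pumps at least three days before collection, with the inhibitor regimen covering that period, because brain levels may equilibrate slowly when efflux is absent. I am confident that this is the right probe for the decision.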